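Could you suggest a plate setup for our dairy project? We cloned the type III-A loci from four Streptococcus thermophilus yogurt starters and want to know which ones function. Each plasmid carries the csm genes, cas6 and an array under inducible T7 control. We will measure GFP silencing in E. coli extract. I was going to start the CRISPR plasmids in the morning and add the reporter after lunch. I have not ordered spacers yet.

Put the reporter in with everything else in the morning. Letting the effector accumulate helps Cascade, but it can wipe out Csm repression, so you could discard a starter whose system works.

Order several spacers complementary to the early part of the GFP transcript, because a functional complex may do nothing visible at a late site. Avoid targets whose flanks pair with the crRNA's repeat-derived tag. Add nontargeting and template-strand guides as controls.

Assemble the extract with 1 nM CRISPR plasmid, 0.5 nM reporter, 0.2 nM T7 polymerase plasmid and 0.5 mM IPTG. Begin reading at once and continue for 16 hours at 29°C. Subtract the mix-only signal from each endpoint, then divide targeting by nontargeting. The template-strand ratio should remain near one. Run three independent experiments and compare conditions with Welch's t-test.

Record any negative locus as unresolved and try other early targets. This advice rests on limited evidence from another species. If you still want a delay, first test both schedules with a working guide, giving each its own nontargeting control.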